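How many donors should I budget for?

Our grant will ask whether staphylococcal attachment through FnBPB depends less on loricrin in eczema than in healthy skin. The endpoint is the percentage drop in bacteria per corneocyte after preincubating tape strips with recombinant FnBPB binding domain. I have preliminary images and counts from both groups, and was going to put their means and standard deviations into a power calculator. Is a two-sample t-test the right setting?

It can be, with one value per donor, but fix the endpoint first. FnBPB's domain may anchor bacteria through their FnBPB as it covers host sites. The result can be aggregates and almost no net inhibition, with or without added zinc. Recruiting more people won't remove that bias.

Look for clusters in your existing images, then repilot using the loricrin-binding domain of ClfB. Take at least three donors per group, testing buffer and the ClfB, FnBPB, and nonbinding ClfA domains on each. Pretreat at 6 µM for 40 minutes at room temperature, rinse, and apply a strain without redundant adhesins for an hour at 37 °C. Include an adhesin-negative strain. Have a blinded reader record totals and clustering on at least ten cells per condition.

Provided ClfA doesn't inhibit, power the study on 100 × ClfB mean / buffer mean, allowing generously for uncertainty in the variance. Call this ClfB-blockable adherence, since ClfB has several ligands.

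Anchoring is unconfirmed, and eczema corneocytes expose extra corneodesmosin, so let the pilot show whether both groups behave alike.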